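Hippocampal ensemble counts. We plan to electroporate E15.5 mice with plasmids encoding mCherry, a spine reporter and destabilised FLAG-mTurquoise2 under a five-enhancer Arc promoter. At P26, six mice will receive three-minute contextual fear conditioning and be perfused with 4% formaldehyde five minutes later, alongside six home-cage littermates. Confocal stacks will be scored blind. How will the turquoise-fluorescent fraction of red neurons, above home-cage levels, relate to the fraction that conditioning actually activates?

I first wonder whether a plasmid-borne Arc promoter will follow the neurons' own response. Copy number and missing chromatin context could shift borderline cells, but the enhancers respond to the same activity-driven factors as endogenous Arc. I'd expect a useful proxy, provided it has time to report.

So I count the minutes. Three of conditioning plus five of waiting gives at most eight before fixation. Arc transcription starts within a few minutes, but the message must then be completed, exported and translated, and mTurquoise2 needs tens of minutes to mature. Detectable accumulation takes roughly an hour or more. At eight minutes I'd expect nuclear transcripts and essentially no new fluorescence. Destabilisation speeds the protein's removal without speeding its production, and FLAG staining bypasses only maturation, so neither rescues this timing. Any turquoise cells will reflect activity during the preceding hours in the home cage.

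I therefore expect the turquoise fraction above home-cage levels to be about zero, however many neurons conditioning activates. It would grossly underestimate the ensemble, and no correction factor could recover it. I'd delay perfusion, piloting roughly 90 minutes to four hours to find this construct's peak, and keep the mice undisturbed meanwhile. If the five-minute endpoint is essential, I'd instead count nuclear Arc transcription foci by in situ hybridisation in mCherry-immunolabelled neurons.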